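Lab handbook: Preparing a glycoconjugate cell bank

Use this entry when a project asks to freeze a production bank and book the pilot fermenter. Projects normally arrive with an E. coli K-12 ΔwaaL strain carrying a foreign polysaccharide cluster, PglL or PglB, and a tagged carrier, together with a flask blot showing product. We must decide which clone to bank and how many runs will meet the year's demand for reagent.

Visible product is not enough to justify banking. A poorly converting host can commit us to many times the necessary culture volume.

1. **Review the native O-antigen genes.** K-12's wbbL defect stops native O-antigen synthesis, but the rest of the cluster can still hinder foreign glycosylation after waaL is gone.

2. **Measure conversion in the submitted strain.** Use an unsaturated tag blot and calculate G/(G+U) from the background-corrected full ladder (G) and unmodified band (U). Accept no figures from other hosts, even with the same enzyme and carrier.

3. **Authenticate the ladder.** Use glycan-specific serum and a transferase-free control, because aggregates also run slowly. If conversion is high, as it can be with the native genes intact, go to step 7.

4. **Confirm glycan synthesis.** Immunostain a ligase-positive host carrying the cluster. This rules out a nonfunctional cluster, although it does not prove efficient transfer.

5. **If conversion is low, try deleting wbbH through wbbL.** Do this before tuning induction, because it can relieve a major limitation. Use Lambda Red and excise the marker. Remove all five genes, as the responsible one is unknown. Spare wecA and required precursor genes, which feed the foreign pathway.

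6. **Run both hosts together.** Use identical plasmids, 1 mM IPTG at OD600 0.6-0.8, and 10-12 hours at 30 °C, then blot the same sample type. Support for the deletion comes from few systems, and it could harm a pathway that uses one of the lost enzymes.

7. **Assay purified conjugate sugar per litre.** A better fraction may only reflect less carrier.

8. **Investigate persistently low conversion.** Examine glycan supply and expression balance, since weak transferase expression can leave carrier almost unmodified.

9. **Bank the better producer.** Base run numbers and column sizes on its own pilot yield, because yields do not carry over between hosts.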